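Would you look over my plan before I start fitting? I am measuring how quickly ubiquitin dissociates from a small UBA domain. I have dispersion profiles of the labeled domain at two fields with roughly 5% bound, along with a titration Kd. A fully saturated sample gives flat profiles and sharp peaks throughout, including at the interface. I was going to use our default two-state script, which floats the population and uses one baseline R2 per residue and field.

Run your default script, and calculate koff = (1 − pB)kex from the fitted bound fraction and exchange rate. A common baseline becomes misleading when interconverting bound conformations push the complex's R2 far above what its mass predicts. The fit then underestimates pB, and you would need to fix that population from the titration and release the bound R2. Your saturated sample has sharp interface peaks and no dispersion, so that cause is absent. Confirm as usual that the fitted population is consistent with your titration Kd, and report the rate.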